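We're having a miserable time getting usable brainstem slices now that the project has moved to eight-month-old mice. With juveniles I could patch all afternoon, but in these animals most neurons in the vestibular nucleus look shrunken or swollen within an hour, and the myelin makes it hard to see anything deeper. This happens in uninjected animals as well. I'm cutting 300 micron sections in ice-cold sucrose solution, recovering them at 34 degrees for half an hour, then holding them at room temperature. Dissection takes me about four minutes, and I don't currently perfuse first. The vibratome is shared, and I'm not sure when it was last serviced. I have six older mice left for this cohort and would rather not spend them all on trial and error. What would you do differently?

I'd switch to perfusion and NMDG protective recovery, since older neurons tolerate hypoxia and cutting poorly.

1. Have the vibratome's vertical vibration checked, and fit a fresh blade.
2. Under deep anesthesia, perfuse 25 ml of chilled, carbogenated NMDG solution (Ting's recipe, pH 7.3 to 7.4, 300 to 310 mOsm).
3. Aim for a two-minute dissection, cutting the cranial nerves to avoid stretching the brainstem.
4. Cut at 200 to 250 microns for visibility, advancing about 0.05 mm/s.
5. Recover in NMDG at 34 degrees for just 10 to 12 minutes, then rest for an hour in room-temperature HEPES holding solution.

Rehearse on surplus adults before using your six. If cells still die, try cutting in 34 degree ACSF, which can work well in heavily myelinated tissue.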